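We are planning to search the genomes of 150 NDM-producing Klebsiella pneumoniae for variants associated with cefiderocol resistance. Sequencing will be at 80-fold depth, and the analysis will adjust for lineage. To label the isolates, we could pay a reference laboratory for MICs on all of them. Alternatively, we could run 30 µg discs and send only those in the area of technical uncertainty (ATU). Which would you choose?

Clonal structure is the first objection that most reviewers would make, and your lineage adjustment anticipates it.

The cheaper route takes its labels from a substitute assay and audits only the admitted borderline. If the substitute is skewed and many true values are near the cut, wrong labels spill into the unaudited region, and every later analysis inherits them.

In your case they would land in the resistant group. For NDM-producing Klebsiella, most zones below the ATU can be falsely resistant with some discs and agars. MICs near the breakpoint and the drug's dependence on iron availability probably contribute. You could dilute a real association, or find variants that merely track small zones.

Choose the first route, because a resistant cefiderocol disc result needs confirmation as much as an uncertain one, and confirming both could mean sending most of the collection anyway. Specify microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, and ask for the actual MICs. If money forces you to screen, accept only susceptible zones outside the ATU and send all the rest. Admit an isolate to the resistant group only with an MIC above 2 mg/L, subject to current breakpoints.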